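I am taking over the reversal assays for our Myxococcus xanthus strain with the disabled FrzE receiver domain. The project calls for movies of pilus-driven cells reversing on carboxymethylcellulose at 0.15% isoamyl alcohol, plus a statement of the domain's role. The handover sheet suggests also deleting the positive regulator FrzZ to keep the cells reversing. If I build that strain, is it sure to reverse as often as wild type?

No. Deleting FrzZ restores high-dose reversals only partly, so it is just the first thing to try. Without the deletion, my mutant reverses more than wild type at low stimulus but stops at 0.15%, making its missing brake look like a required activator. Excess signal might be the reason, though even a rescue wouldn't prove it. I'll begin by comparing mutant, wild type and a pathway null at 0, 0.04, 0.075 and 0.15%, making sure that cells move. If the curve starts high and collapses, I'll report it all, delete frzZ and repeat the series.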